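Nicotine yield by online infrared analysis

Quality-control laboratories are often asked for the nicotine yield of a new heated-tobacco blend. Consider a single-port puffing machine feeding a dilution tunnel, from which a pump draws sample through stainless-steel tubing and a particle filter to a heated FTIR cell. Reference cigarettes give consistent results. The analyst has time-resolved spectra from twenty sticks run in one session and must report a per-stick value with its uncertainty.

The usual instinct is to write off the first sticks as conditioning and average once the readings settle. Here that can understate the yield. Accumulating condensate appears to trap nicotine and bleed it back, so its peaks dwindle and fall behind the other gases. Neither consistent cigarette results nor a hot cell rules this out. Rely on the beginning of each clean run.

1. Clean the lines, keep them short and replace the filter before each run.

2. Set the dilution and track sample flow. A few hundredfold is a starting point. Too little can choke the filter, while too much buries nicotine's tail below a quantification limit of roughly 1 ppm.

3. Survey ten or more sticks, charting yield and the time by which nicotine peaks after acetaldehyde. The existing session will serve if it started clean.

4. **Keep stick one and its successors only until the delay widens or the yield sinks.** Expect about three or four before cleaning is due. One unvalidated rule is to stop when the delay grows by over one measurement interval, or yield drops by over two standard deviations of replicate first sticks.

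5. Evaluate Y = Q × ∫(C − background) dt across the whole peak and tail, with Q the total diluted flow and C the diluted mass concentration at a common temperature and pressure. Estimates from peak height are ceilings.

6. Average the kept sticks run by run. State the overall mean, the spread among runs and the stopping rule.

Cleaning should bring back the original response, and air-only puffs will expose carryover. Because a new filter can itself stop nicotine in droplets, cross-check by direct pad collection and chromatography, to which the stick limit does not apply.

How widely this drift occurs is not established. Longer runs are acceptable where your survey shows steady timing and recovery. Heating the whole path may help, but repeat the survey before relying on it.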